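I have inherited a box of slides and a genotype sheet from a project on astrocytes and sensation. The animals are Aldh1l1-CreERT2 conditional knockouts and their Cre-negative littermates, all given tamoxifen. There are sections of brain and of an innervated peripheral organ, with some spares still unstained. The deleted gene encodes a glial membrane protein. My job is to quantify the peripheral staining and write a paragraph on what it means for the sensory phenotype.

My first thought was to use the nerves as an unchanged reference, but that relies on the line's reputation. Aldh1l1 turns up in tongue Schwann cells, and this driver can lower a floxed protein in tongue nerves. If Schwann cells make our protein, I should anticipate weaker staining in the knockouts.

The support is narrow, covering one protein, with marker overlap seen in tumor tissue. I will use the spares for Aldh1l1 and S100 co-staining, and ask whether we have reporter tissue to score against SOX10.

I need an independent marker to find nerves, or I will overlook the depleted ones. Then I will measure glial intensity, subtract background and compare genotypes with each mouse contributing one value.

A partial loss would make sense, given unrecombined cells, other sources and leftover protein. If I see none, I will check brain induction and nerve recombination before calling the Schwann cells spared.

My paragraph must leave astrocytes, ganglionic glia, Schwann cells and even liver open until someone tries a second driver or local manipulation.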